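Mouse geneticists would reasonably expect a gene behind two stop signals to stay silent when only one is removed. But when the gene encodes a receptor used for killing selected liver cells, weeks of toxin can scar livers that retain a stop. Possibly it leaks, and a trace of receptor makes many cells vulnerable.

A block that looks complete by one measure may thus let through enough to matter over a long exposure.

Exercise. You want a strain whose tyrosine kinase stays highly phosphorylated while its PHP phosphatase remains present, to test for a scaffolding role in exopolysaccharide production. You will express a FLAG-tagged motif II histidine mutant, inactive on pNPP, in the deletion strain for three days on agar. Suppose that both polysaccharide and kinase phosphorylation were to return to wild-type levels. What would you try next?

Solution. As with the remaining stop signal, a single obstacle is being trusted to hold completely. The substitution may pass a little activity, and three days give it time to tell. Announcing a scaffold, or hunting for a second phosphatase that the mutant recruits, could mean overlooking ordinary catalysis.

Such a histidine mutant can be inactive on pNPP and phosphopeptides while matching wild type on the kinase in an endpoint reaction, although its behaviour in cells is unestablished. Test yours directly, alongside a motif III arginine-to-alanine mutant. Use 5 µg each of phosphatase and phosphorylated kinase in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C, and immunoblot beside wild-type and no-enzyme controls. Repeat the complementation with a mutant that removes no phosphate. Only rescue with the kinase still hyperphosphorylated supports scaffolding.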